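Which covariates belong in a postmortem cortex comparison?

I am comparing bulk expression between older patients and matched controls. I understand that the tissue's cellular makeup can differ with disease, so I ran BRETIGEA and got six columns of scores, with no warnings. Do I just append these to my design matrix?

Most people append all six, but the software returns scores even for markers that share almost no signal. In cortex, expect oligodendrocyte progenitor (OPC) markers to correlate around 0.1, against roughly 0.4–0.8 for the other five types. Use those five by default.

To verify, take 100 top markers per type and find their median pairwise correlation across samples. Also draw 50 of the top 500 at random (25 of 250 for OPCs), estimate abundance, and repeat 100 times. If a type's markers disagree and its repeated estimates correlate poorly, omit its column.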